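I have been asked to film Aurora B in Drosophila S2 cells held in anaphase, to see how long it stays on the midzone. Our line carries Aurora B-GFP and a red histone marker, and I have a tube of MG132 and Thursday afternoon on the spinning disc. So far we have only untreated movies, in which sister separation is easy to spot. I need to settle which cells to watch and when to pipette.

I should mark many metaphase cells, give the whole dish 20 µM MG132, and keep those that enter anaphase about 30–60 minutes later. Pipetting at separation, or 1–2 minutes before, suits human U2OS and RPE1 cells, but S2 cells respond so slowly that mine would exit first. Since I cannot predict onset that far ahead, I will revisit every position every five minutes and choose afterwards. Early starters should exit, and late ones will probably stick in metaphase. The window rests on few cells, so on Thursday I will check that my chosen cells keep their chromatids separated and condensed.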